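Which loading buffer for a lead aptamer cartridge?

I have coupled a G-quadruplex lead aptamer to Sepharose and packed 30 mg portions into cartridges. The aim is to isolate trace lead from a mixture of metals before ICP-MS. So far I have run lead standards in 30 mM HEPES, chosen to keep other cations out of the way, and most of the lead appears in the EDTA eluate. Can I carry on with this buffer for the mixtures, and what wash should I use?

Recoveries like yours arise readily because, in dilute buffer, the DNA backbone and support hold divalent metals whatever the sequence. Cadmium and cobalt will probably come along too. You need a medium that suppresses this background, so switch to magnesium chloride alone. Magnesium probably fills the nonspecific sites, although that is unproven.

1. Make 5 mM MgCl₂ at pH 6.0 and condition with 5 mL at 4 °C.
2. Load 1 mL of cold sample in that medium, checking the pH after adding acidic standards.
3. Wash with a full 5 mL, also cold. A 1 mL wash discriminates less well.
4. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, pausing seven minutes each time.

Run a poly-T cartridge alongside, and measure every metal in the flow-through, wash and eluate. With 30 ng of each, expect roughly 80% of the lead in the aptamer eluate and 10% in the control's, with little cadmium or cobalt. If the control holds much more, wash longer or reconsider the medium. Copper will still accompany the lead.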